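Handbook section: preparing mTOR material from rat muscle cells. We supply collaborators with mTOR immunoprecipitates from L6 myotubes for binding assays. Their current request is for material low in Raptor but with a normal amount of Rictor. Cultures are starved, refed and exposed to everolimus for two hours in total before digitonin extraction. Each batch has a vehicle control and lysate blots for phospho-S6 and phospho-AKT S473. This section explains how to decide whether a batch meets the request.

1. Measure Rictor in the precipitate itself before releasing a batch. Brief everolimus treatment can deplete recovered Rictor along with Raptor while phospho-AKT stays normal. Phosphorylation reports signaling in the cells and cannot certify what remains on the beads.

2. Divide each partner's signal by precipitated mTOR, then express that ratio as a fraction of the vehicle ratio. A Raptor-to-Rictor ratio alone would hide a shared loss.

3. Qualify the procedure on at least four matched preparations, because modest losses disappear in blot variation. The detailed evidence comes from mouse fibroblasts, so the effect needs testing in myotubes.

4. Harvest after one hour of refeeding and include a starved dish. Feeding itself can increase Rictor recovery, and the drug might block that gain.

5. Confirm any shortfall by capturing Rictor and blotting for mTOR, which reduces reliance on one capture antibody.

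6. If both partners fall, record reduced recoverable association and withhold the batch. Offer Rictor precipitates from untreated cells instead, since these select for the desired complex directly.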